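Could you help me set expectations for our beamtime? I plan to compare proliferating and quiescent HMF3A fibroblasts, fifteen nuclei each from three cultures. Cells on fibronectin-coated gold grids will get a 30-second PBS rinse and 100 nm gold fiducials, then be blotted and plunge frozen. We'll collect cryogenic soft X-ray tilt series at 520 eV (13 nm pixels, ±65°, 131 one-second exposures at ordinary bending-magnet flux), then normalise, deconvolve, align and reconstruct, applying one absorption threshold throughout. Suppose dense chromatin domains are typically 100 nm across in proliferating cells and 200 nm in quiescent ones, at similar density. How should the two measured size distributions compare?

You would expect the quiescent distribution to sit at about twice the diameter of the proliferating one. The domains span roughly 15 and 8 pixels respectively, and both exceed the approximately 40–60 nm resolution typical of this method.

Radiation damage could undo that if it rearranged chromatin into patches on the 100 nm scale. However, about two minutes of total exposure at ordinary bending-magnet flux is a routine cryogenic tilt series. Bonds will break, but vitreous ice holds the fragments in place, and structure at this scale normally survives. Both groups also receive the same exposure, so damage has no evident way to create or erase a twofold difference.

Blurring and the missing wedge will broaden the distributions and stretch domains along the beam, so measure diameters in the specimen plane and summarise by nucleus and culture. The expectation holds: you should see peaks near 100 nm for proliferating cells and 200 nm for quiescent cells, with some overlap and perhaps a ratio slightly below two.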